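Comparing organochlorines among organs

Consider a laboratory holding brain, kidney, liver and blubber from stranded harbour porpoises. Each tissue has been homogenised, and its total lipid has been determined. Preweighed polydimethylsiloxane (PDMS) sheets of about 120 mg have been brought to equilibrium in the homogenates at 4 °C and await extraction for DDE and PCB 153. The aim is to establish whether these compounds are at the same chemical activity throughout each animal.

Reweigh every sheet before extraction, and correct its result with its own weight gain. Silicone absorbs some lipid, whose contaminant load ends up in the extract. After wiping, briefly rinsing with water and drying, use a microbalance to obtain f, the gain divided by the initial mass m. The polymer concentration is

C = A / [m(1 + Kf)],

where A is the blank-corrected amount and K is the compound's lipid/PDMS partition coefficient (roughly 23 if unknown). Multiplying C by K gives the equilibrium lipid-based concentration.

Neither total lipid nor a common average can replace the weighing. Uptake varies twofold or more among organs without following their fat content. Expect around 0.3% in brain but 0.6% in kidney, although kidney is leaner. Left uncorrected, such gains add about 7% and 14%, while a gain of 1.2%, plausible in liver or blubber, adds nearly 30%. Small contrasts between organs are thus most at risk.

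These planning values rest on limited evidence, and individuals may reverse the order. Include blanks and replicates, and compare each porpoise's organs both before and after correction.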